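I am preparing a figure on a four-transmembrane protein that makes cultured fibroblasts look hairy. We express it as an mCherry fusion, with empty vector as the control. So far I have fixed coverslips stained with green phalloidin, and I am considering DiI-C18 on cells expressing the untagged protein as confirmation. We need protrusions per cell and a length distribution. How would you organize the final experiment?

Build it around the mCherry signal. Induced tubules can contain little actin, and DiI can fill them poorly, so your two stains could agree while both underestimate the effect.

1. Replace empty vector with an mCherry-tagged membrane protein that reaches the surface without making tubules. Trace mCherry in both groups.
2. Record counts and lengths in that channel live and after fixation. Work live if either declines in either group, since fixation can cost about half the protrusions.
3. For a shared stain, fix in 4% paraformaldehyde for 30–60 minutes, apply 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours at room temperature, and rinse gently without detergent.
4. Check this stain, because its advantage rests on qualitative evidence from one protein. Trace each channel independently, then divide stain count by tag count, and stained length by tagged length for matched tubules. Change labels if either ratio falls below one by more than your retracing error.
5. Count protrusions above a preset cutoff, such as 5 µm, keep all lengths for your distribution, and list detached fragments separately.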